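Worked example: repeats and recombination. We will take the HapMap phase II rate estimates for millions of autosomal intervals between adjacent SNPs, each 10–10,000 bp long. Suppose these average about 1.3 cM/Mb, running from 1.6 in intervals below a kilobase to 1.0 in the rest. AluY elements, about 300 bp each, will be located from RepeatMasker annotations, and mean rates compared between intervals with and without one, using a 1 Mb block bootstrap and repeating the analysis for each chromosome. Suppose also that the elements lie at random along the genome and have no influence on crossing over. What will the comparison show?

The comparison assumes that intervals with and without an AluY are otherwise alike. However, an element placed at random along the genome lands in an interval with probability roughly proportional to its length. A 5 kb interval is about ten times as likely to receive one as a 500 bp interval. The AluY group is therefore enriched for long intervals, which have lower estimated rates.

The size of this bias can be approximated. An overall mean of 1.3 cM/Mb implies that about half the intervals are below a kilobase. If short and long intervals average roughly 400 bp and 2.5 kb, about 85% of elements fall in long ones, or about 80% of flagged intervals if any overlap counts. Their mean rate is then about 1.1 cM/Mb. Intervals without an AluY are the great majority and remain near 1.3.

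Neither safeguard removes this difference. The block bootstrap accounts for spatial correlation, but only places a narrow confidence interval around the biased contrast. The same length selection operates on every chromosome, so repeating the analysis will reproduce it.

The comparison will thus show a highly significant, consistent deficit of roughly 15% in AluY-containing intervals, about 1.1 against 1.3 cM/Mb, even though the elements have no effect. Intervals should instead be compared within narrow length strata, or the observed contrast tested against one obtained by randomly repositioning the elements along the genome. Under the stated assumptions, the apparent suppression will then disappear.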